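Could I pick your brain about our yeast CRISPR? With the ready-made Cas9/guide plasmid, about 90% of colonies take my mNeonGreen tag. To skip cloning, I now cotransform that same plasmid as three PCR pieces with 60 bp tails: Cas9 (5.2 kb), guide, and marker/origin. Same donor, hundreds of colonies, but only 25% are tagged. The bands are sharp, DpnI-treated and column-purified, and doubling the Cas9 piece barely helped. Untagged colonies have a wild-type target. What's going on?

Most likely, yeast is building plasmids that carry the marker but lack Cas9 or the guide. A wild-type target suggests those cells never saw a cut, and your selection only demands the marker/origin piece.

My first suspect is incomplete ends on the Cas9 piece. Products above 3 to 4 kb can lack their overlaps yet look right on a gel, and adding more then barely helps. How often this happens is uncertain, so check by re-amplifying each diluted piece with 20-base primers matching its outermost bases (the tailed primers would rebuild the ends). Use your ready-made plasmid and water as controls. If the plasmid amplifies but a piece doesn't, remake that piece with another polymerase, such as PrimeSTAR GXL, even at some cost in fidelity, and retest. A pass shows only that some molecules are intact.

My second suspect is short PCR by-products. Primer dimers and misprimed products carry both 60 bp tails, so they can replace the real fragment. They can survive a column and be numerous yet nearly invisible on a gel. Doubling the Cas9 prep doubles them too, which also fits your result. Gel-purify the pieces, especially Cas9, and use less primer and about 25 cycles.

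Next is the marker/origin piece closing on itself, or recombination between repeated sequences, such as a terminator shared by Cas9 and the guide. Check the map for repeats, and cut the marker piece to 25 to 50 ng with a threefold molar excess of the others. PCR mutations in Cas9 come a distant last if you use a high-fidelity polymerase.

To tell these apart, run colony PCR on eight untagged colonies, using the intact plasmid as a control. Test each junction, and include primers flanking the whole Cas9 piece. A short flanking product means Cas9 is missing, and sequencing it will show whether end joining, a primer-derived scrap or a repeat closed the gap. If everything is present, sequence the guide and Cas9.

In the next transformation, compare the old pieces with remade or gel-purified ones with the donor held constant, and plate controls with the marker piece alone and with only Cas9 omitted. Nearly empty controls point to by-products in the Cas9 prep, while crowded ones mean the plasmid closes without it.

If background persists, move a junction inside the marker and put one half on the same fragment as Cas9, so that selection requires that piece. For the tag you need now, screening twelve existing colonies should give you about three positives.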